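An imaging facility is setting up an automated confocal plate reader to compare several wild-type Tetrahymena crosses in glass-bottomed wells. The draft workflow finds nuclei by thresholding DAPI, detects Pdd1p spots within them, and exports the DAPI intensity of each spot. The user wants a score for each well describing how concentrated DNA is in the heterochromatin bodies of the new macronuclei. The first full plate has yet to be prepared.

**1. Which change matters most, and why?**

The score should come from an anti-DNA antibody. These bodies stain poorly with DAPI but strongly with the antibody, and FISH reveals germline-limited DNA collecting inside them. They are therefore probably DNA-rich, and the draft score would point the wrong way however many cells were averaged. There is no established correction factor. With the cause unexplained, even an intercalating dye must be validated against the antibody before it is used instead.

**2. How should the plate be prepared and scored?**

Run a brief time course, aiming to fix about 12–14 hours after mixing, as most bodies vanish by 15–18 hours. Apply a sequence-independent antibody to double-stranded DNA, anti-Pdd1p raised in another species, and DAPI. Use pilot wells to vary antibody concentration and permeabilization until body-to-nucleoplasm contrast stops changing. Ring-shaped staining may mean the antibody has not reached the interior.

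Have the software fill holes in its nuclear masks, since DAPI thresholding can cut the bodies out. Select cells with discrete foci, and segment bodies solely from Pdd1p in single confocal planes. Apply the same regions to both DNA channels and export R = (mean body intensity − background) / (mean nucleoplasm intensity − background) for each. Antibody R should lie above 1 and DAPI R below 1. Both belong in the report.

**3. What checks are needed, and what can the score claim?**

Reserve wells for DNase, which should eliminate the antibody signal, and RNase, which should spare it. Leave the anti-DNA antibody out of other wells to detect cross-reaction or spillover from Pdd1p. In a companion sample, hybridize a FISH probe to a repeated eliminated element before immunostaining Pdd1p. Colocalization establishes that element's presence, but neither total DNA nor excision.

The score describes relative staining, because antibody binding also reflects DNA accessibility and conformation. It is suggested practice based on qualitative images, and automation does not make it a validated assay.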